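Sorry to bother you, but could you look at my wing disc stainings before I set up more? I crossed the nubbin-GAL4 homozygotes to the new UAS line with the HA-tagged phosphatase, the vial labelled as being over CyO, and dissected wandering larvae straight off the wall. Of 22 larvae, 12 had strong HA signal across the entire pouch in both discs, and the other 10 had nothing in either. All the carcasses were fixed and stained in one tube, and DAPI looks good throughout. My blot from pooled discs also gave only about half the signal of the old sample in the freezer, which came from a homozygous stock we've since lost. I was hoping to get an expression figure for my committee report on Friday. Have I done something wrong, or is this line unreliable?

You've done nothing wrong, and the line looks reliable. With the UAS insertion over CyO, half the offspring inherit the transgene and half get the balancer, so 12 positives out of 22 is just what you'd expect. Curly only shows in adults, so you couldn't have told them apart. Your pooled discs included those negatives too, which would account for the weaker blot.

Here is what I'd do:

1. Make Friday's figure from the positive discs you already have. Show a negative disc at identical settings, labelled as a presumed CyO sibling. Having been stained in the same tube, it's an excellent control for antibody specificity.

2. Give the cross and counts in the legend, noting that they match the expected 1:1 segregation. Leave the blot out, or label it as a pool of mixed genotypes.

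3. For future crosses, look in the UAS stock for straight-winged flies, which should be homozygous and give all positive offspring. Curly can be subtle in flies raised at 18°C, so score ones raised at 25°C.

4. If there are no healthy homozygotes, rebalance over a GFP-marked or Tubby-marked CyO and pick larvae without the marker. That's worth doing before another blot, where you can't identify the negatives afterwards.

You don't need any more crosses or staining for the report.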